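The inhibitory cascade model is meant to predict the size of a mammal's third molar from the first two. Whether a tooth beats the prediction can depend on the measure: length may say yes while area, which includes width, says no.

Mortality curves are fitted to decide whether a treatment lowers initial risk or slows aging. A highly significant answer can change in the next cohort, probably because the two parameters offset each other while husbandry alters when animals die.

In both cases, the error bars leave out something that was chosen only once.

**Exercise**

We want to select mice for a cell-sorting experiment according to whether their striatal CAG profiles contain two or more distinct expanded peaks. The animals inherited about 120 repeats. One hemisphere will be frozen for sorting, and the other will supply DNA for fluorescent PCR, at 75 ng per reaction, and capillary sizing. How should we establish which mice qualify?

**Solution**

We are classifying individuals by fine detail, and such labels seem firmer than they are until the process behind them is repeated. A reaction stands where the cohort or tooth measure stood. Relying on one could commit a hemisphere to sorting because of a chance bump. The cohort is the closer match, since we need a fresh run of the same method.

Ten thousand input genomes do not stop local peaks from changing height and position between PCRs, possibly because far fewer are copied. Give every mouse three to five separate PCRs and capillary runs, a suggested minimum that hasn't been validated. Match peaks within a tolerance well below their spacing, and record each one's scatter and how often it appears. Select mice only on peaks that recur consistently and persist in the averaged trace.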